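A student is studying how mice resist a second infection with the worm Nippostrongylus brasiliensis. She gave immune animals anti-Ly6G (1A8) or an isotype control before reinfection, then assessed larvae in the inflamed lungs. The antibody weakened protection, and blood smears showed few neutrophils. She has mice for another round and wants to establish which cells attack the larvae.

**Do the smears establish that neutrophils protect?**

They do not. Worms draw eosinophils into the lung, where many may express Ly6G and disappear with 1A8 treatment. Evidence comes from few models, so she should stain inflamed lungs from mice given no 1A8, judging eosinophil Ly6G against a fluorescence-minus-one control.

**What should she count next time?**

She needs absolute lung counts of eosinophils above all, plus neutrophils and CD4 T cells. Her gates must omit Ly6G, because injected antibody masks it and a Ly6G-negative gate excludes the vulnerable eosinophils. Eosinophils are CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and cytospins can confirm their identity. Percent loss is 100 × (1 − treated count / isotype count).

**What if eosinophils have fallen?**

She should add anti-CCR3 and its own isotype control, verifying that it spares neutrophils and removes at least as many eosinophils as 1A8. Intact protection would support a neutrophil contribution. Weakened protection would mean eosinophil loss could explain both results. Giving 1A8 to eosinophil-deficient mice could then reveal a separate neutrophil role.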